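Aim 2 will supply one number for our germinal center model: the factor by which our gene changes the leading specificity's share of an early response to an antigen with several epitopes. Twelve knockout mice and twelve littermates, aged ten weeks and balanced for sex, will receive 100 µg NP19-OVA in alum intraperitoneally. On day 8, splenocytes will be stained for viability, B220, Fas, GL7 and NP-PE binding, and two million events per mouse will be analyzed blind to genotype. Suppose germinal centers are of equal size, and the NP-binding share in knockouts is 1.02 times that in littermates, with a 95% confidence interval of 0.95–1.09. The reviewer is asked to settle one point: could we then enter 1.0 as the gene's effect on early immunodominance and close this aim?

The interval is tight, so lack of power is not my concern. Littermates, sex balance and blinding cover the obvious biases, and equal germinal center sizes mean the share is not concealing a general collapse. Day 8 would be early for affinity maturation, but it suits a question about the early response. NP-PE could miss weak binders, though nothing suggests that this would cancel a genotype effect. I would accept that the gene changes the NP share little, if at all, under these conditions.

What troubles me is carrying that number into the model. NP conjugates are useful because they reliably elicit a strong, stereotyped hapten response. Here each ovalbumin carries about nineteen NP groups but only one copy of each native epitope, and conjugation may alter some of those. NP-specific cells thus get an avidity advantage in receptor crosslinking and antigen capture, while drawing on the same carrier-specific T cells as their competitors. On an ordinary antigen with several epitopes, the specificities compete at comparable copy number, and modest differences in affinity or precursor frequency can decide the leader.

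If your gene tunes activation thresholds or competition for help, it could matter in that closer contest while leaving NP's share unchanged. That is a risk, and these data do not show that such an effect exists. But a gene with no role and a gene whose role is overridden by valency could both give 1.02, and more mice on NP19-OVA would not separate them.

I am therefore fairly confident that you should not enter 1.0 as the general effect or close the aim on this result. Record 1.02, with its interval, as specific to NP19-OVA, and take the model's number from the same day 8 comparison using an unhaptenated protein with probes that distinguish its epitopes.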